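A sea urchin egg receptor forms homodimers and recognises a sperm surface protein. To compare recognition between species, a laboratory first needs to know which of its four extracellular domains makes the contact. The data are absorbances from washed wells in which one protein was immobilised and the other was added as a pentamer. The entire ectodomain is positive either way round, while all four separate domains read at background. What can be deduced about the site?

Colour requires both a binding site and a complex that survives washing. Survival might depend on the native dimer, which splitting can disrupt and pentamerisation need not rebuild. Blank wells therefore cannot exclude a site. Surface plasmon resonance needs no washes and might let captured fragments pair, although these explanations are unproven and recovery is not guaranteed.

So, before inferring a multi-domain site or engineering dimers, immobilise every domain, inject monomeric partner at concentrations C, and fit reference-subtracted plateaus to R = Rmax × C / (KD + C). Specific, saturable binding with near-intact KD locates the main site.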